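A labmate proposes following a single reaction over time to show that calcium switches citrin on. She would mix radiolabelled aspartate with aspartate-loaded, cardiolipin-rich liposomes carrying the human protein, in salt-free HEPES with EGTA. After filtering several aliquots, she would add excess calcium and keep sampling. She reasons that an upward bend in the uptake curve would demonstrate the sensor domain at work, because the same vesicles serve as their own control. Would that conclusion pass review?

The calcium addition is also the first time these anionic vesicles receive any appreciable free divalent cation. Under such conditions citrin exchange can be absent in EGTA and return with calcium, even when the sensor domain has been removed. Using the same vesicles does not separate those two changes. Cations might stabilise the liposomes, help retain them on filters or screen charge that repels aspartate, but the precautions are the same in each case.

She should have magnesium present from the start, because it supports full transport without calcium and removes the false activation.

First, she can clear residual calcium by treating buffers with Chelex 100 at 3 g/L before magnesium goes in. The protein gets 30 minutes in 50 mM EGTA plus 50 mM EDTA, followed by desalting into detergent buffer with 5 mM EGTA. This only cleans up the baseline.

Next, she should reconstitute with 5 mM EGTA and 3 mM MgCl₂, and begin uptake in 20 mM HEPES, pH 7.4, containing 5 mM EGTA and about 1.5 mM free magnesium. The required magnesium level is not established, so this is a first choice.

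She should then divide the reaction, bringing one half to 1 mM free calcium, about 6 mM total, and giving the other a calcium-free addition. Calcium binding to EGTA releases protons and bound magnesium, so the additions must leave pH and free magnesium matched. Both halves should be sampled before uptake levels off.

Finally, she should repeat this with sensor-free citrin, checking that it still transports, since truncation can lower activity. Any response it shows does not need the sensor. She should also include a folded calcium-site mutant, whose full activity would argue against magnesium simply standing in at that site.

If magnesium restores uptake and the halves agree, she should report no evidence of regulation. If calcium still stimulates, she should raise magnesium, and invoke the sensor only if the difference persists and the active truncated protein lacks it.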